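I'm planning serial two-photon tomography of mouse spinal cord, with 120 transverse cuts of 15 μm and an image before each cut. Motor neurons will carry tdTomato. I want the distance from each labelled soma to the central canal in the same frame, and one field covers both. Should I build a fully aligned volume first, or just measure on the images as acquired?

You can forget about knife damage to the slices, as you image the tissue before it is cut off. What gives me pause is the long run of planes, because slight shifts in a common direction mount up. Such stacks can wander a few hundred microns from top to bottom, probably from the blade's pushing, so that a straight column of neurons seems to slant. Anyone measuring that slant would need to embed fluorescent spheres and solve for each plane's offset from their centres.

For drift to enter a distance, though, the two endpoints must come from different planes. Yours share a single frame. Shift it by 200 μm and both soma and canal move by 200 μm, leaving their separation unchanged. Take your second option: mark both points in each image as acquired, and convert pixels to microns.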